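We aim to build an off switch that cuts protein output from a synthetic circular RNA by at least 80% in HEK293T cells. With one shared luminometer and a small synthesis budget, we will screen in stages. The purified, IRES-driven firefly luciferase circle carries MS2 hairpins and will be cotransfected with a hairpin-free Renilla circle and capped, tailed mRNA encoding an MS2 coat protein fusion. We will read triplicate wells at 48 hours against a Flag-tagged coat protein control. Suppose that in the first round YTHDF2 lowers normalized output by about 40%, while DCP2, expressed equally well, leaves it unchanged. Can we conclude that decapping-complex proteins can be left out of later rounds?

The DCP2 result makes mechanistic sense, since a circle has no cap to remove and no free 5′ end for XRN1 to attack. Equal expression argues against a simple shortage of the fusion, and the YTHDF2 effect suggests that the hairpins are accessible and that tethering works. Linear contaminants are also an unlikely explanation for the pattern, given that the circle is purified and uncapped linear RNA would not be a DCP2 substrate either.

Extending that result to the whole group, however, assumes that these proteins repress only through decapping, and that tethered DCP2 recruits its partners well enough to stand in for them. Neither is safe. DDX6, PATL1 and LSM14A also act as translational repressors and interaction hubs, while DCP1A and EDC4 are scaffolds that can draw RNA into repressive assemblies. Several copies of one of these on your hairpins could recruit DDX6 and 4E-T, interfere with initiation or sequester the circle away from ribosomes. Luciferase output would fall with the RNA still intact. DCP2 could easily fail to do the same, because in human cells its association with the rest of the machinery depends heavily on scaffolding.

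The IRES does not rule this out. It bypasses cap recognition, but commonly used viral IRESs still need several initiation factors, and all need access to ribosomes. How susceptible yours is remains unknown. Meanwhile, YTHDF2 leaves 60% of the output when you need 20% or less, so you have good reason to keep other mechanisms in play.

So no, dropping the group on this evidence risks discarding your best repressor. Drop DCP2 itself, but put two of its noncatalytic partners into the next round. I would choose DDX6 and PATL1, on mechanistic grounds, without being able to predict that either will reach 80%.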